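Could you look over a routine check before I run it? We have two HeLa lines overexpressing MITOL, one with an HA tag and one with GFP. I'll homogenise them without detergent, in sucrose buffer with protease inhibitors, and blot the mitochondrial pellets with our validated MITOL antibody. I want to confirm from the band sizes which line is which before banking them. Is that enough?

Your protein will spend a while in a homogenate whose enzymes still work, and such mixtures can drift from their state in the cell. Tagged MITOL is a case in point. Despite four transmembrane segments, a substantial share can leave mitochondria during fractionation, probably through the ATPase p97. People measuring its distribution therefore use stepwise spins and put NMS-873 in the lysis buffer, although that inhibitor's separate value is unproven.

For release to mislead you, though, your answer would have to depend on how much lies in each fraction. Yours depends on how far a band migrates. Partial loss makes the pellet band fainter, but the GFP fusion remains roughly 25 kDa heavier than the HA version. Use your usual buffer, run the pellets side by side with a ladder, and label the lines by size.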